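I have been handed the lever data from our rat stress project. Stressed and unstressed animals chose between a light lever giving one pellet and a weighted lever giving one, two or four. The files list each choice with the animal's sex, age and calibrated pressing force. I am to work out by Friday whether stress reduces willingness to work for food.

My first thought was that random intercepts would handle unusual rats. But animals that always press the weighted lever, even for one pellet, form a cluster that a normal distribution may fit badly. In human patients, such responders can be roughly three times as common as in controls, inflating low-reward effort and concealing a high-reward deficit. That evidence is mixed and may not extend to rats, so I need to look.

I will plot each rat's choices by pellet number, mark always-heavy and always-light animals separately, and compare their frequencies between groups with Fisher's exact test.

Then I will run one mixed logistic model twice, with and without those animals. It will contain stress, reward, their interaction, age, sex, and intercepts and slopes by rat. I am naming the full sample as primary now. Both fits need contrasts and confidence intervals at each reward and for four pellets minus one.

Dropping always-heavy rats lowers a group's mean automatically. If the answers diverge, I will report the prevalence of fixed choice and the flexible rats' behavior as separate results.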